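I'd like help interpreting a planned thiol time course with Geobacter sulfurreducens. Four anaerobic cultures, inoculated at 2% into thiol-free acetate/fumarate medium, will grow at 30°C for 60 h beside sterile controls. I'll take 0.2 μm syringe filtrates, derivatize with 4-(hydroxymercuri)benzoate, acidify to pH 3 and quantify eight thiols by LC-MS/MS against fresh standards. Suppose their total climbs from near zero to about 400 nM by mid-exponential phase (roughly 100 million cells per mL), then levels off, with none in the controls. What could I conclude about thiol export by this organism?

If you concluded that the cells export thiols and were wrong, the likeliest culprit would be cell contents escaping through lysis, either during growth or on the syringe filter. Sterile controls cannot reveal that, so it is worth checking whether the cells hold enough thiol to explain your signal.

At roughly 0.5 to 1 femtolitre each, 100 million cells occupy only 0.005 to 0.01% of a millilitre. To supply 400 nM, the entire population would have to burst while containing about 4 to 8 mM of these thiols. With a generous 5% lysis, the internal concentration would need to be around 80 to 160 mM. A more plausible pool of 1 mM would contribute only about 3 to 5 nM at that lysis rate. These are rough figures, but the gap is wide, and exponentially growing cells under gentle filtration should be mostly intact. Lysis is very unlikely to explain the result.

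The other possible mistake is reading the plateau as export switching off. Your derivatization measures thiols available to react with the mercurial, so it misses disulfides and thioethers, including any formed with fumarate, as well as anything the cells take back up. Even modest losses could balance continued release. That limits what you can say about rates, but it cannot create the initial rise.

You could reasonably conclude that growing G. sulfurreducens produces these thiols and releases them mainly from intact cells, with net accumulation of about 400 nM, or roughly 4 attomoles per cell, by mid-exponential phase. The near-zero start excludes meaningful carryover from the inoculum, and the sterile controls exclude the medium as the source. Report the individual compounds alongside the total, and describe this as net release. The time course alone would not distinguish a dedicated exporter from passive leakage, or show that the plateau is regulated.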